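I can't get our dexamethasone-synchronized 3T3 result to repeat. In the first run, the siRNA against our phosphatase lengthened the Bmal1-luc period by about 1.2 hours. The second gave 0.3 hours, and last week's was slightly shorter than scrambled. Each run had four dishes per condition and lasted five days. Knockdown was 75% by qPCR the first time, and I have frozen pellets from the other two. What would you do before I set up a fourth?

Run qPCR on the two frozen pellets, alongside the first run's RNA if you have it. Weaker knockdown is the easiest explanation to test. Blot for the protein too if material allows.

If knockdown fell along with the effect, fix delivery with a fresh siRNA aliquot, low-passage cells and consistent density at transfection. If it stayed near 75%, the first result was probably an overestimate. Your runs average around half an hour, and dishes within a run aren't independent repeats.

Meanwhile, reanalyze all three with identical settings, excluding the first 24 hours, and compare absolute periods. If scrambled moved while knockdown held steady, check serum lot, confluence, recorder temperature and the control siRNA itself.

If you continue, use two independent siRNAs at about 10 to 25 nM, scrambled and mock controls, and Cry2 siRNA as a long-period positive control. Randomize dish positions and harvest parallel dishes at synchronization and day five to check that knockdown lasts. Commit to three or four runs and analyze the per-run differences. If good protein depletion still gives no consistent shift, a large effect is unlikely at that depletion, and a CRISPR knockout is the better test.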